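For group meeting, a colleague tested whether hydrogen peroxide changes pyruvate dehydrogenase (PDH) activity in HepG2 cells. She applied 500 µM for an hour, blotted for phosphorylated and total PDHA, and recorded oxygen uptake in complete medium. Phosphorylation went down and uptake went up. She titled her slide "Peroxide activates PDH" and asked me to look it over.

The title should change, because activity more likely decreased. Oxidation at three cysteines of DLAT, the complex's E2 subunit, reversibly inhibits PDH and can outweigh the removal of phosphate from PDHA. Peroxide can also make cells respire more on glutamine. Her two readouts can therefore agree and both mislead.

The essential addition is an enzyme assay on mitochondria from equally dense treated and control dishes. She should include phosphatase inhibitors during isolation, leave out reductants that might restore activity, and express rates relative to protein. A nonreducing DLAT blot would help too, since a band near 210 kDa supports intermolecular disulfide formation.

She should then record oxygen uptake with and without glutaminase inhibition. If the peroxide-induced rise becomes a fall, that points to glutamine as the fuel.

Not every laboratory sees the same response, so the assay must establish its direction and size in her cells. For now, the slide can read "Peroxide lowers PDHA phosphorylation," with a note that activity is unmeasured and may be reduced by DLAT oxidation.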